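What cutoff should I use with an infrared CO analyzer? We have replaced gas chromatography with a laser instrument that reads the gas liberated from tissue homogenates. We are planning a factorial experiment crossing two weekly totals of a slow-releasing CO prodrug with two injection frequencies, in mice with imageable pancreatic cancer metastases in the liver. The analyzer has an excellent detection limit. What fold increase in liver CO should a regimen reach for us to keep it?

I would set no such cutoff. Your laser, like a chromatograph, measures native and drug-derived CO together. Better sensitivity does not remove the large native pool or its variation among mice, and an effective regimen may leave the total looking unchanged.

Keep the factorial design, but give every regimen a matched CO-depleted arm and judge it by tumor response. Start with around six mice per arm, monitor tolerability, and image weekly for two to four weeks. For each pair, fit log(signal) = a + b×day + c×treatment + d×day×treatment with mouse-clustered generalized estimating equations. Here d is the change in growth rate.

Agree in advance to keep the lowest tolerated dose with a useful effect and an upper 95% confidence limit for d below zero. Compare frequencies within each weekly total, and verify the result in liver sections.

Do record the analyzer readings. Few compounds and sampling times have been examined, and yours may show a rise. Check whether it follows tumor response before using it to screen, and do not read its absence as failed delivery.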